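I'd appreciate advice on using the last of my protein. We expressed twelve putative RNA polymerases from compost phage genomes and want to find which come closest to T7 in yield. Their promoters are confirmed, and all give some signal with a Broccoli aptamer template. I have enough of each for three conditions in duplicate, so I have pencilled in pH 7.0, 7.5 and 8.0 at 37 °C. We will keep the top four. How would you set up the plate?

Your range stops at neutrality. Some phage polymerases peak steeply near pH 6.5, giving about two to six times their standard-buffer output, and 7.0 may reveal little of that rise. Nobody knows how many do, so test yours before cutting any.

Replace 7.0 with 6.5 for every enzyme, T7 included. Use 40 mM MES there and HEPES at 7.5 and 8.0, checking the complete mixes at 37 °C. Dilute into a shared neutral dye buffer, subtract blanks, and rank by each candidate's highest signal divided by T7's highest.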